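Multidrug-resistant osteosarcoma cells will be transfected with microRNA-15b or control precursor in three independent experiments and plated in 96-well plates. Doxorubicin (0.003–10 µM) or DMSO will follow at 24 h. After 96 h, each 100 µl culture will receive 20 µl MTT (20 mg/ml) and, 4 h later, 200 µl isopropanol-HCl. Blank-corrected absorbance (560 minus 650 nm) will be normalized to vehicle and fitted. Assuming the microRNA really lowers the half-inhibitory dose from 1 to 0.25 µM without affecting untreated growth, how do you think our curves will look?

Let's put log doxorubicin concentration along the bottom and percentage of vehicle signal up the side, then ask what could separate that signal from the number of living cells.

Doxorubicin is red and stays in the wells, so could we be reading the drug? At the top dose, 10 µM becomes about 3 µM in the final 320 µl. With a path of roughly 1 cm, we get only about 0.03 to 0.04 absorbance at its peak near 480 nm, and roughly 0.01 or less at 560 nm. The acid keeps it from turning into its purple alkaline form. Against a vehicle signal of perhaps 1, that is about a percentage point at the highest dose and far less near our midpoints. Direct MTT reduction should also be negligible, since doxorubicin is a poor reductant and there is very little of it.

We should also look at the MTT, which ends up at about 3.3 mg/ml, several times the usual level. The stock may be difficult to dissolve, so we should check that it is clear, and that much MTT may stress cells over four hours. However, every well gets the same amount after the drug has had 96 hours to act. A proportional change in formazan yield divides out when we normalize each arm to its vehicle. Erasing a fourfold shift would take a large effect that depended on both drug dose and microRNA, and we have no particular reason to expect one.

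We should see two descending sigmoid curves starting together near 100%, with the microRNA-15b curve shifted left by fourfold, or 0.6 log units. Their midpoints should be near 0.25 and 1 µM. As a rough sketch with slopes of one, microRNA and control wells would read 50% and 80% at 0.25 µM, then 20% and 50% at 1 µM, before converging at low signal towards 10 µM.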